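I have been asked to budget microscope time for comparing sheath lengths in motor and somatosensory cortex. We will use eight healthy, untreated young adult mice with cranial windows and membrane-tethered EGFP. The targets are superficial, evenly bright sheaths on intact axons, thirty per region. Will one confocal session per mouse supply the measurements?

I will be equating visible label with physical extent. That fails when damage makes part of an object too faint to register. After axon loss, sheaths can develop dim connecting membrane that two-photon detects and confocal can miss, probably making them measure short. If that applied here, I would need to book a different instrument.

But it requires dim stretches, and these sheaths have their axons and are bright from end to end. They also lie near the surface, where confocal shows healthy myelin well. Neither region should be shortchanged.

I will book eight confocal sessions, each long enough to cover both regions. I will trace each sheath end to end, average by region, and compare the regions within each mouse.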